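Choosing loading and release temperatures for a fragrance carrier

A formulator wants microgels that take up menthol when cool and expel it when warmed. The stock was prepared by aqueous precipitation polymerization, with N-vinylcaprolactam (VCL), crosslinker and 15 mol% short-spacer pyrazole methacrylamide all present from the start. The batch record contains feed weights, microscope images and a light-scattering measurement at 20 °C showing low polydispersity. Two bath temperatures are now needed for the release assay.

The usual approach is to bracket 32 °C, where poly(VCL) collapses, but this assumes that the VCL in the flask entered the particles. A fast-reacting comonomer with hydrophobic groups beside the backbone can shut VCL out. This recipe is likely to give uniform particles made almost entirely of comonomer, with no thermal switch. Faster menthol release in the warm bath could then reflect ordinary diffusion and evaporation.

**Establish composition first.** Weigh a dialyzed, dried portion of unloaded carrier, add a known quantity of benzyl benzoate, and acquire proton NMR in deuterated chloroform. Select an unobstructed pyrazole peak above 6 ppm. Divide its integral per proton by the standard's integral per proton, then multiply by the moles of standard to obtain comonomer moles, n. For m grams of sample and comonomer molar mass M, VCL moles are v = (m − nM)/139.2, ignoring crosslinker. The comonomer fraction is n/(n + v).

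**Test the switch.** Compare hydrodynamic sizes at 20 and 50 °C. If they match and poly(VCL) peaks are absent, reject the stock for triggered release. If size and polydispersity climb, suspect aggregation concealing a collapse. Verify any collapse by turbidity and by weakening poly(VCL) peaks in heavy water, then look for recovery on cooling.

**Remake an unresponsive carrier.** Prefer a long-spacer pyrazole methacrylate, which is incorporated close to feed between 5 and 15 mol%. Otherwise, cut the loading or give VCL and crosslinker a head start of roughly three minutes. Some enrichment will remain after a delay, so repeat the NMR, tune the timing and image the new particles.

**Set the baths last.** Record a full temperature curve for a responsive batch, and choose one temperature on each side of its transition. Only a few pyrazole monomers underpin this advice, so test other comonomers individually without treating 15 mol% as a universal cutoff.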